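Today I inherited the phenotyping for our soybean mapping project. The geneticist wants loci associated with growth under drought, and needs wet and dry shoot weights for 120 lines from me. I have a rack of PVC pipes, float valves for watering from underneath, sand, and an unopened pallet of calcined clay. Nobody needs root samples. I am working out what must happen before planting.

My first thought was simply to fill the pipes, but bare PVC can stunt soybean and keep its roots shallow. I might end up mapping responses to my apparatus. I will line them all with polyethylene, borders included, keeping the bottoms open. That precaution rests on one growing system, so I could check it here by measuring shoots and root depth in several lined and unlined pipes.

The pallet needs vetting too. Clay can wick perfectly and still cause necrosis or premature death, so I want healthy, mature plants from it before sowing the population.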